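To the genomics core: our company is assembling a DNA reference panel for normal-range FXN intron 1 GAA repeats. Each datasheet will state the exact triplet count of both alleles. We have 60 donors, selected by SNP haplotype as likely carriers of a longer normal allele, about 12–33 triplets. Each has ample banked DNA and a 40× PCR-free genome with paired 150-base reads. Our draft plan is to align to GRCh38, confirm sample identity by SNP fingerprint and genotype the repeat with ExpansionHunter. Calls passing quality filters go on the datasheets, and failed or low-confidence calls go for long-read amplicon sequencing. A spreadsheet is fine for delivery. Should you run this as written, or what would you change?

Exact short-read repeat sizing works best when several reads cross the whole tract and anchor in distinctive sequence on both sides. The longest expected allele here is 33 triplets, or 99 bases, which appears to fit comfortably within 150. PCR-free libraries limit stutter, and SNP fingerprinting addresses sample swaps. The short GRCh38 allele is also a minor concern, because ExpansionHunter realigns reads to a repeat graph.

The requirement for distinctive flanks is less well met. The FXN repeat lies within an Alu element, immediately beside a poly(A)-rich stretch of about 25 bases. The effective low-complexity tract therefore approaches 125 bases, and the sequence beyond it resembles many other genomic sites. Paired mates help place a read at the locus, but cannot supply an exact count.

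At 40×, each allele receives about 20×, or 0.13 read starts per base. Requiring ten anchoring bases on each side leaves about seven useful starting positions for a 33-triplet allele, giving roughly one fully spanning read. A 25-triplet allele gets about four, and a 12-triplet allele about nine. Reads ending within the poly(A) add some evidence, but homopolymer errors can blur that boundary.

The longer alleles, for which these donors were selected, thus have the weakest support. A call can pass on overall depth while being wrong by a triplet or more, so sending only flagged calls onward risks leaving errors on datasheets that promise exact counts. Amplicon sequencing has its own stutter, but at these lengths hundreds of accurate spanning reads should resolve each allele's modal length and reveal interruptions. DNA is ample, the assay is already planned, and 60 barcoded samples fit in one run.

Change the plan by running high-accuracy long-read amplicon sequencing on all 60 donors and using those counts on the datasheets. Retain the fingerprinted genomes and ExpansionHunter calls as a cross-check in the spreadsheet. Miscounting among passing calls is a risk rather than a demonstrated fault, but it is fairly certain that these genomes alone cannot certify every longer allele.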